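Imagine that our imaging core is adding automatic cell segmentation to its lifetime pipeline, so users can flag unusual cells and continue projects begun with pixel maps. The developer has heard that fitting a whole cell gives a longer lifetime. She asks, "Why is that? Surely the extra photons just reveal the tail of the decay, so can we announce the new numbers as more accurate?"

She has the direction right for healthy human retinal pigment epithelium. Whole-cell means are consistently longer there, even when both fits look excellent. Her explanation is a reasonable hypothesis, but notice that segmentation also discards border light that pixel neighborhoods include. Either change could be responsible, and a longer answer is no proof of a truer one.

In solutions and cultured cells, she is on firmer ground. Neighborhood fits can underestimate lifetimes at low counts, and pooling largely removes that bias. Yet in dim retina, fixed neighborhoods can lengthen lifetimes. The algorithm matters too, and labs get differing results.

So have her run a few recordings of each sample type through both pipelines, then compare forward and backward scans cell by cell. In pigment epithelium, one cell's fitted components repeat poorly, while its phasor coordinates, the normalized Fourier components at the laser repetition frequency, repeat very well. Fits can still classify metabolic states in culture better, so keep them available where they repeat.

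Above all, a software update must not pass for biology. We will release segmentation with phasors for flagging cells and image averages for components, and move an ongoing project over only by reprocessing all its data at similar counts.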